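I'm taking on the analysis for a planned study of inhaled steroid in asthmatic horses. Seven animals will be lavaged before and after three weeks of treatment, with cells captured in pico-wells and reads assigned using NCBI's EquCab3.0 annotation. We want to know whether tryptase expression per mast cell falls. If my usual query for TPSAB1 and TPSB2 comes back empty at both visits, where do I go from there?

A hallmark gene missing even at baseline would make me question something common to all the samples, such as the table that gives genes their names. If that table calls one gene by another's symbol, the measurement survives, and so does any treatment effect, but both get attributed to the wrong molecule.

In this assembly's annotation, tryptase has probably been given the symbol RET. I might therefore declare our endpoint unmeasurable and, a few lines later, describe a steroid response in a receptor kinase. That response could be the very result we wanted.

Before testing treatment, I'll pool the visits and locate mast cells with MS4A2, FCER1A, LTC4S, HPGDS and GATA2. I'll rank what distinguishes them from other cells by fold change, watching for RET or anything equally strange. I can't just rename it on reputation, because our release may differ. I'll translate the candidate from our files and line it up against human tryptases, expecting a close match of around 275 residues with the catalytic histidine, aspartate and serine in place. A violin plot should put its expression in the MS4A2 and FCER1A cluster. If those checks hold, I'll run the paired comparison on that row and present it as "tryptase (annotated as RET)".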